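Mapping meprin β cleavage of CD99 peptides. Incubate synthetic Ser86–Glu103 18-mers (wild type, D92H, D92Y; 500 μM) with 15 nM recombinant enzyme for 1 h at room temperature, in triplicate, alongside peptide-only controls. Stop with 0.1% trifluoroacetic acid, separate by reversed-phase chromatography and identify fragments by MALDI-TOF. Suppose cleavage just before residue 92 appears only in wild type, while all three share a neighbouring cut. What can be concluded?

Meprin β strongly prefers an acidic residue immediately after the scissile bond, at P1′. Replacing Asp92 with histidine or tyrosine removes that feature, so selective loss of this cut is chemically expected. The shared neighbouring cut shows that the enzyme is active and both variants remain accessible substrates, while the peptide-only controls account for synthesis truncations and spontaneous breakdown.

One concern is that an 18-mer lacks the folding, glycosylation and membrane setting of CD99. These could change which sites are accessible in cells, but they cannot explain a difference between matched peptides, and are unlikely to restore the missing P1′ preference. They limit extrapolation without undermining the mapping.

Another is that MALDI-TOF might miss the variant fragments. However, cleavage before residue 92 would release the same 86–91 fragment from all three peptides, and replacing aspartate with histidine or tyrosine should not impair positive-ion detection of the other fragment. Selective invisibility is therefore unlikely.

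The result supports the conclusion that meprin β cleaves the 91–92 bond in this peptide and that Asp92 is needed for detectable cleavage there under these conditions. D92H and D92Y each remove or strongly suppress that cut while sparing the neighbouring one. Neither variant is resistant overall, and any change in CD99 shedding would need measuring in cells.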